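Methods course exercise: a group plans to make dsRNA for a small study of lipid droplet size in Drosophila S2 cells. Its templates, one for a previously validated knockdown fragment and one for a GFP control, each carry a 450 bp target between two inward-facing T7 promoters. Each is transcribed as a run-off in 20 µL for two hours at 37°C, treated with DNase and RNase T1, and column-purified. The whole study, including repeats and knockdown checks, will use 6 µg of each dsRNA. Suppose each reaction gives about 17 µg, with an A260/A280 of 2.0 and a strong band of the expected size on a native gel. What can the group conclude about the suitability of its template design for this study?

Each reaction gives about 17 µg, and the whole study needs 6 µg of each dsRNA, so one preparation covers the work nearly three times over. What matters is whether anything could make two thirds of that apparent yield unusable.

Inward-facing promoters make me think first of polymerases colliding. At around 200 nucleotides per second, each crosses 450 bp in a few seconds, and some encounters may abort transcripts. That could reduce output, but any such loss has already been paid for in the measured yield. A different design might make more RNA, which this study has no use for.

Next I wonder whether the strands pair without a separate annealing step. The duplex weighs about 300 kDa, so 17 µg is nearly 60 pmol, or about 3 µM in the reaction. Complementary strands at that concentration should find each other in seconds to minutes, comfortably within two hours. Local folding might slow them, and one promoter might outperform the other, but RNase T1 should cut up leftover single strands. A strong native band of the right size after digestion is what I would expect from duplex.

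Could the absorbance exaggerate the amount? Template would typically contribute a microgram at most, even before DNase. The column should remove most nucleotides and small fragments. The ratio of 2.0 cannot exclude these, but they would have to supply about 11 µg to threaten the study, which fits poorly with the purification and the strong band. The choice of absorbance conversion factor shifts the estimate by only ten to twenty percent.

I conclude that the template design is suitable for this study, and I would use both preparations as they are. The gel cannot demonstrate silencing, but the fragment is already validated and the planned knockdown checks will cover its performance in these cells. I am very confident about the supply, and see no reason to redesign the templates.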